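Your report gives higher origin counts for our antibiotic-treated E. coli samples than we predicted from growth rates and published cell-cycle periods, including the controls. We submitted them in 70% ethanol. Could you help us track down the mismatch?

Since the controls are high too, I'd first check our calibration and gating, then the prediction and drug treatment. Fixation in 70% ethanol is standard.

- A misassigned peak could make two and four chromosomes read as four and eight. We can check against a slow-growing or stationary reference with known chromosome numbers, fixed identically and stained at the same cell density.
- Clumps and chains count as single cells. Microscopy will reveal them quickly, and vortexing, dilution and tighter gating should reduce their contribution.
- Published periods may be too short for your conditions. Mean origins equal 2^((C+D)/doubling time), so at a 30 minute doubling time, increasing C+D from 60 to 75 minutes raises the prediction from 4 to 5.7.
- Initiation may have continued during runout, often leaving odd-numbered or poorly resolved peaks. Try fresh rifampicin at 300 µg/mL with cephalexin at 10 to 15 µg/mL for four hours.
- If you used chloramphenicol for the runout, it can stop initiation later than rifampicin, inflating counts even with clean peaks. This may not hold everywhere, so check by splitting one culture between the two drugs, each with cephalexin.

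Could you send the strain, medium, temperature, doubling times, drugs and timings, including what the controls received? Without runout, fluorescence measures DNA content rather than origins, and blocking division before initiation inflates the count.

We can start with any remaining fixed material. If the counts hold up, measure ori/ter by qPCR on untreated exponential cells to estimate your own C period, then check whether the implied D period is plausible.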